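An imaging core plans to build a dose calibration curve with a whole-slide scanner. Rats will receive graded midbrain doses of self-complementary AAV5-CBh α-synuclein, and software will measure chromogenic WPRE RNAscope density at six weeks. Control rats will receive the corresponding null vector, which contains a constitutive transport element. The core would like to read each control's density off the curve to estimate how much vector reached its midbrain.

Reading controls off that curve would label them underdosed whether or not they were. To see why, follow the signal back. Delivered genomes make RNA, the probe binds that RNA, and the scanner counts stained pixels. Roughly, S = D × k, where S is density, D is delivered DNA and k is staining per genome.

It follows that S(null)/S(coding) = [D(null)/D(coding)] × [k(null)/k(coding)]. A shared curve assumes that the last ratio equals one. Yet this null stains less densely even at 150% of the coding dose. Which factor is responsible remains unresolved, and no scanner can recover two unknowns from their product.

D therefore needs its own evidence. Equalize the input by droplet digital PCR, with consistent replicate dilutions. Use the scans to check that signal covers the target and that its extent follows dose. Since extent could overlook low potency, also measure tissue vector DNA alongside staining in a few titer-matched rats before neurons degenerate.

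Lower null DNA means the lot and injection need checking. Equal DNA with weaker staining means you should hold the dose and keep the controls off the curve.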